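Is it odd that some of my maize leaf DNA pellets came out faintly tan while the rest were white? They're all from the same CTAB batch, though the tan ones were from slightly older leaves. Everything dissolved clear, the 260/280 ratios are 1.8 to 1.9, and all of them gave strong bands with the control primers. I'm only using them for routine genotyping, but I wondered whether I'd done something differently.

No, that's common, and nothing suggests you did anything differently. Older maize leaves tend to contain more phenolic compounds, which oxidize during extraction and come down with the DNA, leaving a faint tan tint. Clear solutions and ratios of 1.8 to 1.9 are reassuring, and the strong control bands show that whatever carried over isn't interfering with PCR. Go ahead and genotype them alongside the white ones, with no extra cleanup.

If you'd like whiter pellets next time, any of these will help:

- Take the youngest leaf tissue available, and keep it cold or frozen until it meets the buffer, since browning starts as soon as cells are damaged.
- Use a little less tissue from older leaves, around 50 mg per 700 µL of buffer, so the extraction isn't overloaded.
- Include 1 to 2% PVP in the CTAB buffer to bind phenolics, and add beta-mercaptoethanol to about 0.2 to 1% just before use to limit oxidation.

Should a tan sample ever give a weak band with a fussier primer pair, try a 1:10 dilution of the template first, because that usually dilutes out inhibitors while leaving plenty of DNA. For anything you plan to keep for months, store it in TE at -20 °C.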